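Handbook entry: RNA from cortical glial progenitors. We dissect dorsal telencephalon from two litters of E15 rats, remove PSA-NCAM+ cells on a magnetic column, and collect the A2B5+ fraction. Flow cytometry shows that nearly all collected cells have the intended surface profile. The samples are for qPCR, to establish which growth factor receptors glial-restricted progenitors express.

Such clean flow profiles arise because postmitotic neurons here are also A2B5+/PSA-NCAM−. They make up roughly four-fifths of the fraction, and re-sorting retains them.

1. Plate on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, because neurons survive poorly there.
2. Grow for about seven days, passaging twice and discarding unattached cells, because neurons adhere weakly.
3. Before lysis, confirm that a sister culture lacks βIII-tubulin, since published evidence is limited.
4. Label the RNA as coming from culture-expanded cells, because culture may alter expression.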